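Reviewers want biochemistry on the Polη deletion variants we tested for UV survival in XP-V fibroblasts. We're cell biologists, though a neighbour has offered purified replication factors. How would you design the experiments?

I would purify the variants and ask whether each still synthesises DNA, bypasses a UV lesion and responds to PCNA. Fluorescent primer extension answers all three, and only the last needs your neighbour's factors.

Prepare wild type and the variants identically, in E. coli or insect cells, with a catalytically dead control (D115A/E116A) to expose contaminating polymerase. Compare full-length protein on a Coomassie gel, because the C-terminus is easily degraded.

- Measure basic activity with a Cy5-labelled primer on an undamaged template. Start with 20 nM DNA, 0.2 to 10 nM polymerase and 100 µM each dNTP in 40 mM Tris pH 7.5, 5 mM magnesium chloride, 50 mM KCl, 1 mM DTT and 0.1 mg/ml BSA. After five minutes at 37°C, stop with formamide/EDTA and run a 15% urea gel.
- Test bypass using the same template containing a cis-syn thymine dimer. Take time courses with under about 20% of primer extended, and compare synthesis past that position on both templates. Order this oligo first, since it can take weeks.
- Test stimulation on primed M13, or an oligo with biotin-streptavidin end blocks to retain PCNA. Coat with RPA, load about 50 nM PCNA with 10 nM RFC and 1 mM ATP for five minutes, then add limiting polymerase. Include reactions lacking PCNA or RFC, and raise the salt if unassisted synthesis masks stimulation, keeping enough signal to see a decrease.

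Check which PCNA-interacting (PIP) boxes each variant retains. Without both internal boxes, PIP1 and PIP3, extension can fall below the no-PCNA level, probably because the loaded clamp obstructs the primer end. Judge such preparations by their activity without PCNA, and check whether omitting RFC relieves the inhibition.

If a deletion removes the UBZ domain, compare unmodified and monoubiquitinated PCNA, or use a ubiquitin pull-down as a simpler alternative. Stimulation through the UBZ needs at least one PIP box, so either clamp can inhibit a variant lacking all three. Run each comparison three times, ideally with two protein preparations.

Deletions outside the catalytic core, roughly the first 430 residues, will probably retain bypass but may lose PCNA stimulation, which need not mean poor survival. Normal biochemistry with poor survival would point towards localisation, stability or recruitment, which you can check in your fibroblasts.

If time is short, do the first two assays plus a PCNA pull-down, and ask your neighbour to host someone for the purifications and first gels.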